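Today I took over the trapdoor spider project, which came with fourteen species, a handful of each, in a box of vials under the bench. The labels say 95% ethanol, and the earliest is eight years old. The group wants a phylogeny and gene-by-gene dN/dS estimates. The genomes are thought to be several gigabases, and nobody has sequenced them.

Ordinarily I would order capture baits, but that confines me to baited loci while writing off RNA that may well survive. These dehydrated bodies could still yield thousands of shared single-copy genes and BUSCO recovery around 90%.

So I will put vouchers aside and test three animals, including the oldest. I will blot them, grind them whole over liquid nitrogen, and extract with TRIzol and glycogen. The best extracts will become amplified cDNA for sequencing and assembly. I cannot predict how many will fail, so I will try spares before digging up more burrows.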